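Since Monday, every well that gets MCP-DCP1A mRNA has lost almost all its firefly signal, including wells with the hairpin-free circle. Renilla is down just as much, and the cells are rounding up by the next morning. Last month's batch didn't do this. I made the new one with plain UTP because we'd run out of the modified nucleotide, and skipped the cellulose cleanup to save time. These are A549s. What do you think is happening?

The new batch is almost certainly triggering innate immunity. Unmodified RNA with leftover dsRNA activates PKR, RNase L and interferon signalling in A549s, shutting down translation and killing cells. That explains why both luciferases fall regardless of hairpins.

1. Remake it with your usual modified nucleotide and the cellulose cleanup. If you can't wait, cellulose-purify this batch and lower the dose, though expect only partial rescue.
2. To confirm, compare old, new and mock transfections by IFNB1 or IFIT1 qPCR at about six hours. A J2 dot blot will check for dsRNA directly.
3. If the remake is still toxic, check capping and phosphatase-treat it, since 5′ triphosphates activate RIG-I.

Set aside this week's data from those wells, as Renilla normalisation cannot correct for a global shutdown.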